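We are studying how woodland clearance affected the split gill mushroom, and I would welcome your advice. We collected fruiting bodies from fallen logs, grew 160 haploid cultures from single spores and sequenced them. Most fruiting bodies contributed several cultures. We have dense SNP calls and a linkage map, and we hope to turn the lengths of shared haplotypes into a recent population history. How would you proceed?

Spores from one fruiting body are siblings, so plan around their relatedness first. Segments with a common ancestor under 1.5 generations ago can contribute to a false IBDNe decline near generation 20, which you might attribute to clearance. Accurate calling does not prevent it. Neither does a stricter length cutoff, which spares long sibling segments and worsens the deeper history.

Support is thin and inconsistent across laboratories, and your fungus needs its own test.

1. Begin with hmmIBD and a minimum near 2 cM.
2. Simulate a smooth history with your family structure, sample size, map and SNP spacing, recording ancestry.
3. Strip out true segments younger than 1.5 generations, plus overlapping calls from the same pair. Run IBDNe on true and called segments, both intact and stripped. A dip driven by siblings should become much smaller.
4. For the cultures, where segment ages are unknown, divide pairwise shared length by total map length. Rerun while excluding one culture from pairs above progressively lower limits, including 0.5 and 0.25. Tune this unproven approximation in simulation, since excessive exclusion can push recent estimates upward.

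Present the general trajectory, and claim a bottleneck only with separate evidence.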